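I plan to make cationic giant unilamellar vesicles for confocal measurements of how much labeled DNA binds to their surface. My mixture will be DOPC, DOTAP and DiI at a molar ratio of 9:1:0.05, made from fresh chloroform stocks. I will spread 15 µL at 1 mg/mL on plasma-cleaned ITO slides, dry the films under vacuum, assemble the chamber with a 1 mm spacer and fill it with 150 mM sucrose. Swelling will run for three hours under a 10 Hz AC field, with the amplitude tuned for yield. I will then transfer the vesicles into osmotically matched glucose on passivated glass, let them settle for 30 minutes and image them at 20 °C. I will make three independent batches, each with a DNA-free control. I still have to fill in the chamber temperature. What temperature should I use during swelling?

DOPC melts at around minus 17 °C, and DOTAP, with the same oleoyl chains, is also fluid well below room temperature. The usual reason to heat an electroformation chamber is to get every major component above its transition, and I already meet that condition on the bench. DiI has saturated chains, but at about half a mole percent it should dissolve in the fluid bilayer without forming a phase of its own.

What matters for DNA binding is the charge that ends up in each vesicle. Poor mixing could make that uneven, but these lipids are mixed in chloroform and have no gel phase to separate into, so warmth should offer little. Ten percent charged lipid should help the layers separate in sucrose, and I can tune the amplitude for yield. Heating for three hours would speed oxidation and ester hydrolysis, and fatty acids released by hydrolysis could offset some positive charge. It would also encourage evaporation and upset my osmotic match. Those risks are probably modest, but I would gain nothing by taking them.

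The brightness of the rim is not purely a count of bound DNA, though. DiI leaking into the DNA channel would look like binding, and my DNA-free controls already measure that. They cannot show the reverse problem, which is that a green label lying a few nanometers from the membrane could transfer energy to DiI and look dimmer. At this DiI density the loss could be appreciable. With a far-red label, transfer would run from DiI to the DNA dye, which I can avoid recording by exciting the two sequentially. Neither effect gives me a reason to change the swelling temperature, since I image at 20 °C regardless.

I will swell at room temperature, about 20 to 22 °C, with no heating, and use the same setting for all three batches. I am confident that this suits the mixture. My only addition is to use a far-red DNA label with sequential excitation, so that DiI does not make me underestimate binding.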